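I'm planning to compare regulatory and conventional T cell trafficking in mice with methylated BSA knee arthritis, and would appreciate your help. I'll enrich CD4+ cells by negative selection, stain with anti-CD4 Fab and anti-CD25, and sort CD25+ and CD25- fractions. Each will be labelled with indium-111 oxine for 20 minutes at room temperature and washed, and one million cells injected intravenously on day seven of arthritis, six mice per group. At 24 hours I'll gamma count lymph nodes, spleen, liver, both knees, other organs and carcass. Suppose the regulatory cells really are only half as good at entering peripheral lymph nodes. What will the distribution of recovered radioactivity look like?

Indium oxine labelling was developed for blood cells and has long been applied to recirculating lymphocytes. It relies on a lipophilic complex crossing the membrane, indium binding to intracellular proteins, and the cells remaining healthy enough to migrate. Freshly sorted regulatory and conventional T cells are similar small lymphocytes and should both meet these conditions over 24 hours at a modest activity. Division does not matter, because organ counts sum the label in all daughters.

Some indium will nevertheless escape from living or dying cells. Released label binds transferrin or is cleared with debris, ending up mainly in liver, spleen, marrow and kidney, with little reaching lymph nodes. To conceal or mimic a twofold nodal difference, one population would have to lose about half its label or viable cells relative to the other. Ordinary leakage, roughly 10–20% over a day and largely shared, falls well short. It matters more in the arthritic knee, where few cells arrive and leaky vessels admit protein-bound label.

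Only the regulatory fraction carries much anti-CD25, which could encourage hepatic clearance if it is an intact antibody. However, cells sorted this way generally survive and function after transfer, and a staining coat is a much smaller exposure than a depleting dose. A modest loss is more likely than another halving.

The regulatory group should therefore show about half the conventional group's share of recovered radioactivity in peripheral lymph nodes, as a rough illustration 3–5% against 6–10%. Exit from nodes by 24 hours may shift that ratio somewhat. Spleen and liver will hold large shares in both groups, with much of the remainder in the carcass, and the missing nodal counts will appear as small increases across those sites. The knees will hold little, probably around 1% or less, with more on the inflamed side. The design should reveal the nodal deficit.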